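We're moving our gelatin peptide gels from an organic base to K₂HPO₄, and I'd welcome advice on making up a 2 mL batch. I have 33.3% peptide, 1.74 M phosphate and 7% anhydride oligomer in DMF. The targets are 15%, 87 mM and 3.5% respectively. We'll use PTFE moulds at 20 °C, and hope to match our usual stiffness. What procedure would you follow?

Start from how far one of those stocks is from its final strength. A twentyfold concentrate can make a polymer insoluble at the point of entry, even when the finished blend would hold it comfortably. Whether that matters depends on timing, because a liquid can recover its uniformity and a setting gel has little chance to.

With your materials, phosphate produces a white precipitate on touching the peptide, probably a salting-out effect. If the oligomer is already there, cross-linking begins in a lumpy mixture. The quick three-way vortex that suits an organic base would therefore leave you short of your usual stiffness, and you might decide that the switch had failed. Keeping phosphate back until the end invites the same outcome.

What rescues the method is that the precipitate dissolves again. Add 100 µL of phosphate to 900 µL of peptide, expect it to whiten, and mix thoroughly for no less than 30 s. Gelation will be roughly three times slower than you're used to, so establish your timings on a test disc. For that disc and every batch afterwards, keep mixing until the liquid is entirely clear. Then add the oligomer, 1 mL for a full batch, start your timer, vortex for 5 s and transfer promptly to the moulds.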